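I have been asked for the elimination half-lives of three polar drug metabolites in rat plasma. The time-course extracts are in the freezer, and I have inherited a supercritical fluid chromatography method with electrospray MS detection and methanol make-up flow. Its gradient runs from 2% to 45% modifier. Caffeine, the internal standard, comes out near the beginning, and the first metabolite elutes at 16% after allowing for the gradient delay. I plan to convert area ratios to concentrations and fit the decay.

I should raise the start to about 12%, a few points below what the first metabolite needs. Caffeine currently elutes in nearly pure CO2, where the spray can pulse and scatter its area despite make-up flow and steady retention. Every concentration is calculated by dividing by that area, so the half-lives would inherit the noise. Evidence for this fix is preliminary, so I will compare area and ratio scatter in six spiked plasma injections at each start. If caffeine merges with the solvent front, I will choose a standard eluting among the metabolites.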